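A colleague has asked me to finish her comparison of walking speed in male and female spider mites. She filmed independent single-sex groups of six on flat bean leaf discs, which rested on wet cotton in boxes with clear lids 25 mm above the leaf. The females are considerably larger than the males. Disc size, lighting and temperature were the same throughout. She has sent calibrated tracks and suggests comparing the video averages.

The lid is 25 mm above animals that are well under a millimetre tall, and the wet cotton keeps them on the leaf. That settles the concern I would normally have about filming unequal sexes in identical boxes.

The trouble arises when the ceiling is close to body height. Fruit flies still walk in a 2 mm chamber, for example, yet their locomotion is altered, and more so in females. For them I would specify 3 mm and live with extra identity swaps. Both sexes of mite have dozens of body heights to spare, so I see no reason to rebuild the boxes or test another lid position.

Her suggestion stands. I will check that the small males are tracked reliably, divide each mite's distance by its tracked time, and average within each disc. Occasional swaps should hardly affect those averages, and correcting a few videos will tell me whether that holds. Then I will compare the sexes with Welch's test, counting each video once, and send her the speed difference and its confidence interval.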